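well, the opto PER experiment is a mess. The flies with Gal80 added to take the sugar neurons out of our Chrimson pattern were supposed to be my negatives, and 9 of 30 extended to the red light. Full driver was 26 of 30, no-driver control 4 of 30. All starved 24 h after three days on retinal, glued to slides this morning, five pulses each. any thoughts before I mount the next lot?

Your Gal80 may be working fine. Responses fell from 87% to 30%, and 9 of 30 isn't convincingly different from 4 of 30 (Fisher's exact p is about 0.2), though a small residual response is possible. I'd consider these causes in order:

1. Hungry flies give some background extension, spontaneously, from seeing the flash, or through leaky Chrimson expression. Let them recover for one to two hours in a humid box, give water to satiety, and use the lowest intensity that reliably triggers the full driver.
2. Gal80 may leave a little Chrimson in the sugar neurons. Rescore today's flies by pulse if you can: prompt extensions on most pulses suggest real activation, while one in five suggests background. If they're consistent, image the Chrimson tag in the labellum and tarsi, and add another Gal80 copy if it's visible in sugar neurons.
3. Other neurons in the pattern may drive some PER. That becomes likelier if reliable responses persist with clean sugar neurons, and you'd need a narrower driver to pursue it.

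Go ahead and mount the next lot, with genotypes interleaved and scored blind. Define a responder beforehand, say full extension on three of five pulses, and finish with 100 mM sucrose to confirm that each fly can extend.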